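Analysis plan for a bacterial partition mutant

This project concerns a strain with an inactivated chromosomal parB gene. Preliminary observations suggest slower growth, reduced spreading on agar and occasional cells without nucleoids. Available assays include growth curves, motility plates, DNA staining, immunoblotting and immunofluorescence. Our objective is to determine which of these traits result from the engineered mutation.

Causation will be judged by restoring the native locus. The repair construct will carry sacB from the outset, and revertants will qualify only when PCR and sequencing exclude the vector, duplication and mutant allele.

The single-crossover integrant will be treated as an intermediate. In P. aeruginosa, such strains can remain defective in motility and even segregation despite apparently normal ParA and ParB abundance. Because that observation has a narrow basis, and added copies work for dosage-tolerant genes, we will also measure our own integrant.

Wild type, mutant, integrant and revertant will share a medium and harvest phase. About 1,000 cells will be scored to detect the defect, and at least 5,000 to support full rescue. Zero counts will be reported with a 95% upper limit of 3/N. Growth, swimming and swarming will be separate endpoints, supported by blots for both partners and ParB localization.

Traits that recover in the revertant will be attributed to the replaced region, without excluding effects on ParA or adjacent genes. Traits that persist in it will prompt a search for secondary mutations.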